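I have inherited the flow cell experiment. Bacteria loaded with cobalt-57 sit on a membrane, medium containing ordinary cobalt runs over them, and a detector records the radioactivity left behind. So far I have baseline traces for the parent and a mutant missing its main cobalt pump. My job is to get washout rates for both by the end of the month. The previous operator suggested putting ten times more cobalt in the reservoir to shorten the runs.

That reservoir also doses the cells. Near their inhibitory concentration, incoming cobalt could outrun export, dilute the internal tracer or inhibit the cells, making washout slower. My detector would never see the unlabeled buildup.

I will measure each strain's growth IC50 and try several doses, starting near a tenth of it but well above the tracer. Parallel membranes will go for ICP-MS before and after perfusion. If washout slows while total cobalt soars, I will lower the dose. I am extrapolating from limited zinc evidence, so that check matters.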